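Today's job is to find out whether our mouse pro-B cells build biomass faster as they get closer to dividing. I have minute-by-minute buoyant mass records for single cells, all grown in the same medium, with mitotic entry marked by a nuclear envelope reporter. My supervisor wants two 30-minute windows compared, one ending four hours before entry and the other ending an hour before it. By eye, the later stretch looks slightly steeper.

Buoyant mass counts dissolved solutes along with macromolecules. That matters just after mitotic entry, when cells swell and accompanying solutes can pass for faster biosynthesis. A slope from that period would need remeasuring with swelling inhibited, plus a check that translation was unaffected. My later window closes a full hour before entry, however, so mitotic swelling cannot contribute to either slope. I'll do the ordinary analysis: fit mass against time in each window, divide each slope by that window's mean mass, and compare the paired rates across cells as net growth.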